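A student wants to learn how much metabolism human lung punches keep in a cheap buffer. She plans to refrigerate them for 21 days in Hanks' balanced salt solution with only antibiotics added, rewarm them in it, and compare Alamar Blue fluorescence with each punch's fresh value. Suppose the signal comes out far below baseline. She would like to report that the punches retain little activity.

Question 1: When does a storage additive lower this reading?

Answer: TiProtec's iron chelators lower it in human lung slices kept cold for three to four weeks and rewarmed in their storage solution.

Question 2: Could that explain her low signal?

Answer: No. Her buffer contains neither deferoxamine nor LK 614, so they cannot be depleting the cells' iron or suppressing dye reduction.

Question 3: What should she report?

Answer: She should subtract blanks, divide each final reading by its baseline, and report poor retention of metabolic activity after 21 days in Hanks' solution, as she intended.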